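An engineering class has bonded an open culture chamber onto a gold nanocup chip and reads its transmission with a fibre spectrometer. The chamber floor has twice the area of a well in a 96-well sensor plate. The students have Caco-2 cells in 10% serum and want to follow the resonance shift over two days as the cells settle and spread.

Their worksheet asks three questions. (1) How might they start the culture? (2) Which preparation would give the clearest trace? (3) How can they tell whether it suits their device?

(1) Most people would seed lightly on bare gold and trust serum proteins. Loosely attached cells, however, put little material inside the shallow sensing zone.

(2) Apply 100 µg/mL polyethyleneimine for two hours at 37°C, then rinse twice with sterile water. This positive film encourages spreading and tends to outperform poly-L-lysine and collagen IV too. Add 40,000 cells, equivalent to 20,000 per standard well, since half that density risks a weak trace.

(3) Success differs among laboratories, so run coated and bare chambers together, comparing shifts and cell health.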